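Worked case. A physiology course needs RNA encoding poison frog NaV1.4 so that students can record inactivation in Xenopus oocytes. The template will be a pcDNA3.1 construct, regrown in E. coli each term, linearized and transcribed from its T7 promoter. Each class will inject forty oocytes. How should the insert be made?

Although the RNA is made in a tube, its template passes repeatedly through dividing cells. Each passage lets any faster-growing deletion variant gain ground, and transcription then copies whatever remains.

This process probably explains the instability of poison frog NaV1.4 in this vector. Both obvious sources, native cDNA and a routinely optimized gene, are liable to rearrange. Students could receive abundant RNA encoding no working channel and blame their injections.

The course needs only the native protein, so the codons are free to change. This gene becomes stable when they are chosen to differ as much as possible from the originals. Start from directly sequenced PCR products, substitute the most divergent synonyms, and edit out new repeats, promoter-like motifs and extreme GC content. Calculate identity as matching bases divided by coding length. No safe threshold is known, so take the lowest practical value. Confirm the translation, order without automatic optimization, and digest and fully sequence each term's template.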